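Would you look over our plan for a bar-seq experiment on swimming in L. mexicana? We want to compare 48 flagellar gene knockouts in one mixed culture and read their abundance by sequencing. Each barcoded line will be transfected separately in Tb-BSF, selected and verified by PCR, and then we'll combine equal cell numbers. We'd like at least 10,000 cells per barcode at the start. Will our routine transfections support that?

They will, so keep Tb-BSF. Transfection rate limits coverage when a mixed DNA library goes into cells and every variant depends on its share of the integration events. For large libraries of that kind, integrated at 18S with Cas12a in L. mexicana, the Lonza Basic Parasite kit protocol is worth using because it gives about 20-fold more transfectants.

You are making each line separately and pooling afterwards. Each transfection only has to produce a correct knockout, which you can then expand. The starting abundance of its barcode depends on how many cells you pipette into the mixture, so extra initial transfectants would not improve representation.

Select and verify the 48 lines as usual, grow them to a similar phase, and count them. Your minimum is 48 × 10,000, or 480,000 cells in total, and mixing a million of each will exceed that comfortably. Save a sample of the starting pool as the reference for barcode counts, and go ahead with the swimming assay.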